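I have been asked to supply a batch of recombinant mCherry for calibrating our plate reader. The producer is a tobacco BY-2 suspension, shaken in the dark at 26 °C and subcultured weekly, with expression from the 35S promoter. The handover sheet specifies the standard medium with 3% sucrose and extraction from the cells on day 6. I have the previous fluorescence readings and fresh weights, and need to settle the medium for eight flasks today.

Does the sucrose deserve a second thought? It would in illuminated Physcomitrella expressing from actin5, where 1% sugar can wipe out most of the product over two to three weeks. That moss photosynthesises, so it can simply go without.

These are BY-2 cells growing in darkness. They do not photosynthesise, and sucrose supplies their carbon and energy, so removing it would starve them. The moss advice does not apply. I will make the standard medium with 3% sucrose, extract on day 6, and record fluorescence and fresh weight as usual.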